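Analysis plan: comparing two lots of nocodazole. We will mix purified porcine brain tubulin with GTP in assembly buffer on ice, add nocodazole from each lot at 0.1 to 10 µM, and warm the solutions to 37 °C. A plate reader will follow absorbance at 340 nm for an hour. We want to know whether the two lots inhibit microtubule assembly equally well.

Ordinary doses can fall short in living *Podospora anserina* on inverted agar blocks. There, judging from unquantified images, microtubule bundles survive 175 µM nocodazole and nearly vanish at 350 µM. Results differ between labs, so anyone using that mount should check the dose against a tubulin reporter. Our assay, however, uses purified mammalian tubulin in solution, which responds to low micromolar nocodazole, and it reads assembly directly. We will keep the planned range, normalize maximum assembly rates to matched DMSO controls, and compare the lots by their fitted half-maximal inhibitory concentrations.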